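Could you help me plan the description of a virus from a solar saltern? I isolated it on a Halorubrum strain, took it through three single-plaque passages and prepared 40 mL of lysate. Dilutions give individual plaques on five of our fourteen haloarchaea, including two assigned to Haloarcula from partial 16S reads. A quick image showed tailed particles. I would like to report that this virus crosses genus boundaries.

First establish that the lysate holds one virus. Two unrelated viruses can persist through three passages, although how often is unclear. A mixture plaques on every strain that either member infects, so two specialists could look like your one generalist. Individual plaques show that something replicated without identifying it.

1. Sequence the very lysate you assayed. Assemble the reads de novo and inspect every well-covered contig, since keeping only the best one could discard a second genome. Examine reads across suspicious regions to exclude misassembly, and look for mixed bases, because close relatives can collapse into one assembly.

2. Measure capsids and tails on many intact particles by electron microscopy. Look for separate size groups before averaging. Measure whole tails, because contracted sheaths can make one virus resemble two.

3. If there are two genomes and two particle types, find each tape measure gene. Its length is roughly proportional to tail length, so choose the pairing for which tail A / tail B approximates gene A / gene B. This match is provisional and needs a difference clearly larger than your measurement scatter. It cannot resolve similar tails or tailless particles.

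4. Pick plaques from all five hosts and identify them by genome-specific PCR, with uninfected lawn from each host as a control. This matters most for your claim, because it shows whether the same genome replicates in both genera.

5. If the lysate is mixed, try separating its members on different hosts. Verify each new stock and repeat the panel.

6. Confirm the host identities, since partial 16S sequences can match more than one genus.

One genome, one particle type and matching plaques across confirmed hosts would support your claim, though a rare contaminant could escape detection. Until then, write that the plaque-purified lysate formed plaques on five strains and that its purity was not independently confirmed.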